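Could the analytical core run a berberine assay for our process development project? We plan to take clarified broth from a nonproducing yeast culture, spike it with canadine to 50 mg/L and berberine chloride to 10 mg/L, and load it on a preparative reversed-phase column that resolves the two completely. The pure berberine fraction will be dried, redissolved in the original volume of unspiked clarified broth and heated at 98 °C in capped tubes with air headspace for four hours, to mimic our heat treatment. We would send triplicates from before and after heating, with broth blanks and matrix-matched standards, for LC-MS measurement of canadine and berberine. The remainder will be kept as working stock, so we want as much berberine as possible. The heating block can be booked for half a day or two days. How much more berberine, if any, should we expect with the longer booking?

Heating in air can oxidize canadine to berberine, so the 50 mg/L spike at first looks like a reserve that a longer incubation could draw on. But I need to follow it as far as the heating block. The column resolves the two compounds completely, and only the pure berberine fraction is dried and redissolved. The canadine has left in another fraction before any heat is applied.

Could anything put a precursor back? The broth used for redissolving is unspiked and comes from a nonproducing culture, so it should supply neither canadine nor the intermediates leading to berberine. It may contain metals or other substances that promote oxidation, and the headspace supplies oxygen, but these have no precursor to act on. Some canadine might oxidize before separation and be collected as berberine. That would already be present in the unheated samples and would not grow with heating. Carryover of canadine in a peak tail is excluded by the complete separation described.

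I can also think of ways the reading might rise without more berberine being made. A leaking cap would concentrate the sample, and heated broth might suppress ionization differently from fresh broth. Neither would add anything to the working stock, and capped tubes and matrix-matched standards should keep those effects small over four hours. Two days at 98 °C would mainly give more opportunity for evaporation and degradation, though I cannot say how much would be lost.

I therefore expect about 10 mg/L before heating, less whatever is lost in purification, and the same or slightly less afterward, with canadine at or below detection in both sets. I am confident that the longer booking offers essentially no extra berberine. The LC-MS assay is suitable for the core as proposed, so book the half day and send the samples after the four-hour treatment.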